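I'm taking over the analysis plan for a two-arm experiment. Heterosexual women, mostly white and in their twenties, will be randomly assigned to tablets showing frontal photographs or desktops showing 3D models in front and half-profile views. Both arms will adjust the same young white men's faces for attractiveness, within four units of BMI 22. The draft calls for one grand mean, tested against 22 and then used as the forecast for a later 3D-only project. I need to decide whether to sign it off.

Each number will be one woman's response to one format, so the grand mean will blend two different quantities. Photographs get slimmed by a bit more than a unit, whereas two-view models end up about 1.4 units heavier than that, near 22. Pooling could have me announcing a general taste for thinner faces that belongs entirely to the photograph arm, and then forecasting too low.

What would a 3D mean near 22 tell me? Perhaps the half profile supplies weight cues that shift the preference, or perhaps rendering and landmarking weaken the importance of weight and responses just center on the slider. I have no grounds to favor either. A second range with a different center would help expose midpoint responding, and front-only models would help isolate viewpoint.

Before converting any photograph settings, I'd also want a subset of women to complete both arms in random order, giving me an average within-person offset.

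I'll send the draft back with two required changes: test each arm against 22 separately, and base the later project's forecast on the 3D arm.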